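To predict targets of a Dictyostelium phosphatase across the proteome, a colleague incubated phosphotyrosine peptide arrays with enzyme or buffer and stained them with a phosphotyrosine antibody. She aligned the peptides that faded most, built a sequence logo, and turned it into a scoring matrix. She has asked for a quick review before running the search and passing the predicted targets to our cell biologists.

An antibody spot fades when its phosphate is covered as well as when it is removed. Protein binding can be sequence-selective, as can a contaminant's activity, so either could generate a convincing logo. The search would then carry that preference into every prediction. I recommend validating the input peptides first.

Repeat the array with buffer, wild type and the same concentration of a catalytic mutant. Score strongly stained peptides as 1 − (treated/buffer). An inactive protein can fade more spots than the wild type, but do not automatically discard the overlap, since cysteine mutants may trap authentic substrates. No general false-positive rate is established, so these controls are how you judge your own list.

Include one incubation with 100 µM orthovanadate and another with 600 µM free phosphopeptide. Each should prevent fading, although blocked binding would explain that as well as blocked catalysis.

Next, use an antibody to the phosphatase to see whether it remains on the hits. On other slides, including buffer controls, strip with 6 M followed by 3 M urea for 20 minutes apiece, wash in water, and then stain for phosphotyrosine. Spots that recover were masked, and their fading should not feed the logo.

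Most importantly, confirm product using soluble leading hits, with a known substrate and a randomly drawn non-hit. Quench a time course with 1% trifluoroacetic acid and quantify phosphorylated and dephosphorylated peptide by HPLC. Expect product from real hits and none from the non-hit.

Finally, measure initial rates on both sides of KM, fit v = kcat[E][S]/(KM + [S]), and set kcat/KM beside values for related enzymes. If even the best peptide is poor, test non-protein substrates suggested by structural similarity, because a proteome search could miss the real target entirely.

Rebuild the matrix from the peptides that survive. Meanwhile, the motif is provisional and its source peptides are only candidates.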